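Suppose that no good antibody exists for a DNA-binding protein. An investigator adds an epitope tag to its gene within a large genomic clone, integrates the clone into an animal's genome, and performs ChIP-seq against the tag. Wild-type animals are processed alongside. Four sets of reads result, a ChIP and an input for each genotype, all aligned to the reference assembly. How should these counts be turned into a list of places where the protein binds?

The usual approach subtracts input and removes peaks seen in wild type, but this assumes that background behaves alike in both genotypes. Across the cloned sequence, it need not.

Consider an unbound window with expected input coverage i and scaled ChIP coverage i + d, where d is a small recovery bias. A caller reports it when the difference exceeds a threshold T. Ordinarily d < T.

Now add the clone. Its reads map to their source locus, wherever it integrated, multiplying coverage by

c = (native copies + added copies)/native copies.

One added copy gives c = 1.5 on a diploid autosome and c = 2 on a male's single X. Subtraction leaves

c(i + d) − ci = cd.

Thus any window with T/c < d < T is called in the transgenic animal and missed in wild type, exactly as true binding would be. Since c applies along the entire clone and in every replicate, such calls can be numerous and reproducible. The procedure follows.

1. Delimit the region where c exceeds 1, using clone coordinates, aligned end sequences or the step up in transgenic input.
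2. Count the calls surviving there. Compare this with equally long flanks and with N × L/G, for N peaks, clone length L and mappable genome size G.
3. Withhold the whole interval, since neither significance nor replication is independent of c. This step matters most.
4. Learn the motif from peaks elsewhere.
5. Readmit single peaks on evidence that c cannot produce, such as a strong motif beside a clear summit, provided random windows of equal size in the interval seldom match. Leave the others undecided, accepting that some may be real.
6. Confirm that the cluster is gone and the withheld peaks are motif-poor. Report the interval and both sets of peaks, and only then analyze genes.

The algebra also favors comparing ChIP/input ratios between genotypes, because c cancels. Neither that remedy nor this causal model has been directly tested, so perform step 2 regardless. If density and motif frequency are unremarkable, a flag may suffice.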